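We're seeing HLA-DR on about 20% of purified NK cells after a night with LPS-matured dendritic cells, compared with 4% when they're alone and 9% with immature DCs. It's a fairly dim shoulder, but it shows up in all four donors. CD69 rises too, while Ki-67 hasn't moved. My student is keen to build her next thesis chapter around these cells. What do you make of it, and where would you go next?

My first bet is that the NK cells are picking up HLA-DR from the DCs, through trogocytosis or vesicles. Mature DCs carry more of it, and a dim overnight shoulder fits transfer. New expression is also plausible, but CD69 only shows activation, and Ki-67 wouldn't be expected to rise much this early.

First, check the existing files for conjugates, using tight live singlet gates and backgating the shoulder. Then run the deciding experiment with HLA-mismatched donors and allele-specific antibodies. DC-type HLA-DR on NK cells shows transfer, while their own type shows synthesis, and you may find both. If those antibodies are hard to get, HLA-A2-positive DCs with A2-negative NK cells give a handy proxy for transfer.

Alongside that, sort HLA-DR-positive and negative NK cells for HLA-DRA and CIITA qPCR, including a myeloid transcript because a few DCs could supply the whole signal. Reculture some alone for 24 to 48 hours, when borrowed protein should fade. A transwell will test contact dependence, and several days with IL-2 or IL-15 provides a control for true expression.

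I'd give her a month for this before committing the chapter. If they make HLA-DR, she can pursue what induces it. If they borrow it, there may still be a chapter, though transfer itself is already known. Either way, the stronger question is whether the sorted cells stimulate or dampen antigen-specific CD4 responses.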